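Dear colleague,

Few stained tumour cells in a blood sample might persuade you that few are there. But directly labelled antibodies miss most cells with little cytokeratin, the marker protein, even while performing well on a cell line that has plenty.

You might equally judge a long piece of rat lymph vessel insensitive to flow when it ignores a pressure gradient that quiets a short piece. Its resistance probably just keeps the shear too low. Each test finds the easy cases and makes the harder ones seem absent. Now to your proposal.

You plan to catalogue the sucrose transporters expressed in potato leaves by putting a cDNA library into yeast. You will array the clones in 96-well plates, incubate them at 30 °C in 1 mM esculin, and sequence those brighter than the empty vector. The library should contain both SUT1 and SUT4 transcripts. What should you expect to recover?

You are passing candidates of unequal sensitivity through one fixed test. Such screens favour whatever responds most readily, and the rest can disappear altogether. High-affinity SUT1 is your well-stained cell and your short vessel, so I would expect to find it. Low-affinity SUT4 may be missing, and your catalogue would look complete without it.

A perfectly functional SUT4 clone can give only empty-vector fluorescence at 1 mM, probably because so little substrate is bound. That makes a stronger input the first thing to try, rather than the amplified detection used for tumour cells.

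Other groups have had mixed results, so before screening, please try a known SUT4 clone at both 1 and 8 mM esculin, at pH 5, beside matched empty-vector cells. If it emerges only at 8 mM, screen there. Retest every hit with 20 mM sucrose, and keep those that it inhibits clearly more than glucose or sorbitol does.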